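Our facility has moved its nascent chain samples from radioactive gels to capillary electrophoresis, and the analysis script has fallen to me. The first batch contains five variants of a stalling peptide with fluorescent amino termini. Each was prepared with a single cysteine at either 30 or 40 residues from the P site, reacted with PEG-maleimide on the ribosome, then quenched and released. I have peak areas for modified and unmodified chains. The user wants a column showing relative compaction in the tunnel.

I can easily compute f = modified area/(modified + unmodified area) after baseline subtraction, but I must not sort on it. Changing the detector leaves the chemistry unchanged: emerged cysteines still top out at a different level for each variant. A low ceiling on an extended chain would masquerade as burial.

The script should group samples by variant, estimate the plateau from the flat outer positions, divide each f by it, and return the pair of positions on either side of 0.5. A pair farther from the P site means more residues are sheltered and the chain is more compact.

Two sites cannot establish both a plateau and a floor, so this batch gets flagged as accessibility only. I will request 20, 25, 35 and 45 under identical labelling conditions, with more if either end is still sloping. I also need RNase treatment before labelling as a reactivity control, and compact and extended standards. I will take class cutoffs from those standards, since the available ones rest on just one peptide.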